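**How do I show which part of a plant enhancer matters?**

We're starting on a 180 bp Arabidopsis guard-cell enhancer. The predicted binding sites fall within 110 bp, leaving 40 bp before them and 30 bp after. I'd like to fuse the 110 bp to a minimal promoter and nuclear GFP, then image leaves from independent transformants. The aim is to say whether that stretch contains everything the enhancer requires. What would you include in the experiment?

Include full-length constructs in which the outer sequence is replaced. Your truncation asks whether 110 bp can work in that particular vector, and it could do so even if the complete enhancer relies on its ends.

This happens with the C. elegans twk-16 enhancer. Its bare core still marks the proper neuron, though weakly and with many others, but substituting one or both flanks without changing length turns the reporter off. The evidence covers a single enhancer and promoter, with one replacement for each flank, so treat it as something to look for in Arabidopsis.

1. Settle on a reference. The shortest fragment that stays specific to guard cells is a good choice, and it may extend past the predicted sites. I'll assume it's your 180 bp.
2. Make the 110 bp core as planned.
3. Make three 180 bp variants, one with a new first 40 bp, one with a new last 30 bp, and one with both. Match the lengths exactly and preserve base composition. If resources are tight, the double replacement, core and reference make a useful first check.
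4. Hold the backbone, promoter, cloning site and orientation constant.
5. Select at least three independent lines per construct by resistance or seed marker only. Screening for GFP would throw away the silent lines you need to know about.
6. Score how often guard cells are labeled and, separately, how often other cells are. Trust only differences from the reference that exceed those among lines of one construct.

If every version performs alike, you can use the core in this reporter, though that doesn't establish what the native locus needs. If truncation and replacement hurt equally, keep the ends. If they disagree, the comparison won't tell you why, but your next step is clear: retain the flanks and map the required sites within the 180 bp element.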